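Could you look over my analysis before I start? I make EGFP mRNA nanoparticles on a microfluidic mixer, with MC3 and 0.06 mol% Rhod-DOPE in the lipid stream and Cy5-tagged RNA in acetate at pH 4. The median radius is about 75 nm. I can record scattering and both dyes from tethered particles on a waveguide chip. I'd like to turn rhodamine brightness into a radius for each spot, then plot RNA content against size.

Your rhodamine signal is set when the two streams meet. At pH 4, MC3 is cationic and condenses with the RNA. Rhod-DOPE is negatively charged too, and is probably swept into the same interior. Expect its brightness to follow volume, and plan on taking a cube root. The square root appropriate to a surface dye would stretch a twofold radius difference to 2.8-fold.

I would calibrate on one chip first.

1. Image the same particles in iodixanol from 0 to 30%. Scale their scattering to silica size standards and fit a Rayleigh–Gans–Debye model for radius and refractive index. Drop bad fits and anything beyond the range where scattering climbs with size.
2. Account for field decay in scattering and fluorescence, or your big particles will read low. For each dye, divide by exp(−z/d) averaged over the particle, z being height above the chip and d the intensity decay length.
3. Treat Cy5-negative spots as their own group.
4. Find the log–log slope against radius for Cy5 (a) and rhodamine (b). Both should be near 3, whereas an area label would give about 2.
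5. Size the remaining spots with r = r₀(I/I₀)^(1/b), using a calibrated reference radius r₀ and its corrected intensity I₀. Iterate, since the field correction depends on radius.
6. Plot corrected Cy5 itself for RNA content. Cy5/rhodamine changes as (r₂/r₁)^(a−b), so it will hardly move.

For a check that barely depends on sizing, put log rhodamine on the vertical axis and log Cy5 on the horizontal. Evenly loaded particles give 1 if the dye follows volume and 2/3 if it follows area. Also formulate with a fluorescent PEG-lipid to show that your setup can detect area scaling.

Please don't skip the calibration. Your particles fall within the narrow range where this behaviour is known, but the interior location is an inference and the role of charge is unproven.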